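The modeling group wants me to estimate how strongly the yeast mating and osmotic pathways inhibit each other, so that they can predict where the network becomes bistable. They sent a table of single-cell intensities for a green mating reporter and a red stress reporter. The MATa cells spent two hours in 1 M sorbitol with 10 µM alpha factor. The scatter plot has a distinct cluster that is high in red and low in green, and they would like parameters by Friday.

If I fit this table, I may turn cell death into an inhibition constant. Something like a third of cells can die under that treatment, and their spurious red fluorescence could supply the entire second state. Deleting the cluster by color would also prejudge the answer. I will request a repeat in 0.75 M KCl, where death with pheromone should be about fivefold lower, with methylene blue staining of the combined treatment in both osmolytes to verify this for their strain. I will fit only cells independently scored as alive, and consider bistability only if two states remain among them.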